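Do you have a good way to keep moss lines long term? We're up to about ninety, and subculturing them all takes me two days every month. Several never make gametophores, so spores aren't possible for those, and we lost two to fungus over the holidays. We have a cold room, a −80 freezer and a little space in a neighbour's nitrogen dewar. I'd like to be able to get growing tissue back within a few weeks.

I'd keep a working collection in the cold room and a frozen backup in the dewar. Neither needs spores or gametophores.

- For cold storage, grow each line for two to three weeks on sugar-free BCDAT slants in screw-cap tubes, then hold at 4 to 10 °C with a few hours of dim light daily. Leave caps slightly loose and wrap with Parafilm. Most lines last a year or more and regrow in two to three weeks, but check weak mutants at six months. Keep duplicates in separate boxes against fungus.

- For freezing, precondition young protonema for about a week on medium with 0.5 M mannitol and 10 µM abscisic acid. Transfer to 5% DMSO with 10% glucose, equilibrate for an hour, cool at about 1 °C per minute in the −80, then move to nitrogen. Thaw quickly at 30 °C, dilute gradually, wash and plate on cellophane. Expect usable tissue in three to four weeks.

Three vials per line takes about three boxes, so if space is tight, freeze the irreplaceable lines first. I wouldn't trust the −80 alone for years.

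Trial the freezing on wild type and your sickliest mutants, check tissue for contamination on LB beforehand, and retire each line's plates only once its stored copy has regrown.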